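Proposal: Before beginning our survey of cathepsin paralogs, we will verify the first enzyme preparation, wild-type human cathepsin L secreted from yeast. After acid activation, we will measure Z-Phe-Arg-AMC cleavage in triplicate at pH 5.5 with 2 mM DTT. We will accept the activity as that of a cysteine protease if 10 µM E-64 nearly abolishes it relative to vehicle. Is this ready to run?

Review: Acceptance rests on a second property, inhibitor sensitivity, so I considered whether real activity could come without it. Indirect criteria can hide what is there: in cochlear-implant users, the brain's response to the onset of modulation often vanishes, for unknown reasons, at depths that are still encoded.

The corresponding danger among cathepsins arises when a naturally inactive B paralog has its cysteine restored. Catalysis can return without normal ligand binding, so an E-64 requirement may reject a working enzyme, and rescue must be judged against the unmutated parent.

This preparation, however, is an ordinary cysteine cathepsin with its natural active site. E-64 is well established to inactivate it, and is routinely used to titrate it. Active cathepsin L will therefore meet the criterion. Please proceed as written.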